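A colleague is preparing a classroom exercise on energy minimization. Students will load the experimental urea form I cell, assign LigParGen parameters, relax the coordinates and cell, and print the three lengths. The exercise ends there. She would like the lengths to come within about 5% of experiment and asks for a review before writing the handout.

This cell is only minimized and never undergoes dynamics. The concern with LigParGen's urea crystal is loss of order during a room-temperature trajectory, for which the evidence amounts to a single visual assessment. Your students won't run one or draw conclusions about thermal stability. Minimized lengths with these parameters can land within a few percent of experiment, which is all the exercise asks. Run it once to prepare the answer key, compare the lengths as usual, and go ahead with LigParGen.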